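A natural killer cell can leave a culture wearing CD3, a surface protein that it picked up by touching an activated T cell. Anyone who then discards all CD3-bearing cells as T cells throws away real killer cells. The marker records an encounter as well as an identity.

Mouse nerve endings offer a related trap. Hours after certain antibody attacks, their internal filaments can lie in pieces that still stain brightly, so a brightness measurement scores damaged endings as healthy. In both cases, the signal survives a change that breaks its link to what it supposedly reports.

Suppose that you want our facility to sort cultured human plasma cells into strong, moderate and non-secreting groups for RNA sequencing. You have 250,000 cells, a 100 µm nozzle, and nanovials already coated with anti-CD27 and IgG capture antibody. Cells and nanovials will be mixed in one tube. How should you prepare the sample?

Look at the period when all the cells share liquid with all the traps. A lasting label that can move between neighbours stops identifying its maker. Here IgG corresponds to CD3, and a non-secretor's nanovial to the killer cell that acquires it. Like the filament stain, captured IgG remains convincing, and washing won't remove it. Your secreting groups would contain non-secretors, blurring their expression differences.

The nerve endings can be rescored by shape, but our sorter cannot tell whose IgG it sees, so you must prevent the transfer. Ice alone is insufficient. Add unconjugated soluble anti-IgG to the chilled cells at 25 µg/mL, about 1.4 µg in 5 µL for 50 µL of suspension, before they touch the nanovials. Load for an hour on ice. Rinse twice on a 20 µm strainer with 1 mL of cold buffer, because leftover blocker would compete for the real signal. Then rotate in blocker-free medium at 37 °C for only about 30 minutes, since longer capture can merge your strong and moderate groups.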